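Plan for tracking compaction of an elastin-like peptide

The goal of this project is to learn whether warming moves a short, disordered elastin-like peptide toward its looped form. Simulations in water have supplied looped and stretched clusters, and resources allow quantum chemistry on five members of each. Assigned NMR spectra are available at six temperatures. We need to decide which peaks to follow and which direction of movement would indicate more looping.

Any conclusion about looping rests on reporter peaks whose calculated difference exceeds their scatter. The decisive choice is therefore to represent water only as a continuum. Five frozen hydration shells would add enough random variation to disqualify most useful reporters. Omitting them underestimates amide proton shifts, but a bias shared by both forms leaves their difference intact.

**Structures.** Each cluster will contribute its representative and four closest neighbors, within about 2 Å RMSD. After PM7 relaxation inside an immobilized first shell, all waters will be removed.

**Shifts.** PPM, SPARTA+ and UCBShift-X will come first, as these inexpensive tools can match or beat DFT at separating states. GIAO calculations at ωB97X-D3/cc-pVDZ in COSMO (ε = 78.4) will extend coverage. Should size require it, each residue will be computed in a capped fragment with all residues within 4 Å. Referencing will follow δ = σ(reference) − σ + δ(reference).

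**Reporters.** Because atom type does not forecast usefulness, every nucleus will receive a score, S = |mean_looped − mean_stretched| / √[(s_looped² + s_stretched²)/2], where s denotes standard deviation. Reporters must exceed 3.29, and most nuclei will not. Gaps and spreads will be tabulated separately, and agreement among methods will earn priority. Amides switching from water to internal hydrogen bonds will be set aside, since their bias may differ between forms.

**Interpretation.** The sign of mean_looped − mean_stretched gives each reporter's expected direction. Consistent movement that way, after allowing for intrinsic temperature dependence, will support increased looping. Observed shifts are ensemble averages, so they can expose calculation offsets but cannot validate either state's values.

**Verification.** The evidence for omitting waters is limited, laboratories disagree, and sharper separation is no guarantee of accuracy. Before fixing the reporter list, the analyst should calculate several residues with their shells restored and check whether the spread grows.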